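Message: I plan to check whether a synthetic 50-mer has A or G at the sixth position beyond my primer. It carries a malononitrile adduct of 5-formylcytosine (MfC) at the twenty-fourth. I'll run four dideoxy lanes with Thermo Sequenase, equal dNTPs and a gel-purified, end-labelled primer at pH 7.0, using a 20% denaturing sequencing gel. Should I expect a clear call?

Reply: Bases so near the primer are often hard to read, but your purified primer and 20% gel suit fragments that short.

Your enzyme will also meet a site where rival nucleotides can be inserted, and when one of them extends poorly, unfinished strands pile up in every lane. With MfC at pH 7.0, both A and G go in, and A causes the pause. Anyone reading across it should therefore lower dATP and raise dGTP.

To confuse a call, though, the pause must come at or before the position being read. Your informative fragments terminate at position six and never reach the adduct. Stalled strands will probably appear, but they will be about eighteen bases longer.

So expect a clear call, and keep your equal dNTPs. At position six, a band in the ddTTP lane means template A, and one in the ddCTP lane means template G.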